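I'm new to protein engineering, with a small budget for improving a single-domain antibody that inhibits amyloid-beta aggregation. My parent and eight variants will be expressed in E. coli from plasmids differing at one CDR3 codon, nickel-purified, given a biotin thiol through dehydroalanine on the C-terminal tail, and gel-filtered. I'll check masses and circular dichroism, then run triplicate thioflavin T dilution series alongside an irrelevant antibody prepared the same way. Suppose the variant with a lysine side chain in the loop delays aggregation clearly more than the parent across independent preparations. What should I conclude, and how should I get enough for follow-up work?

A reproducible extra delay would most likely mean that the lysine substitution makes your antibody a better inhibitor under these conditions. Dehydroalanine chemistry can produce a mixture of stereoisomers that mass measurements cannot distinguish, but yours sits on the tail and is shared with the parent. The loop lysine is genetically encoded, so it is ordinary L-lysine, and expressing more protein will reproduce it.

Other explanations are reasonably well covered. Your mass checks should reveal unequal biotinylation or side reactions, while gel filtration and circular dichroism make aggregates or gross misfolding unlikely causes. Independent preparations argue against a lucky batch, and the irrelevant antibody tests for effects of the scaffold, tag and processing. Interference with thioflavin T would tend to change the signal's height more than its timing, so a dose-dependent shift in half-time is persuasive.

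The remaining risk is overinterpreting the mechanism. Amyloid-beta is negatively charged near neutral pH, so lysine could help through general electrostatic attraction or through a specific contact. Either would be a real improvement in this assay, but the curves alone would not establish tighter binding or fewer toxic oligomers.

Take the lysine variant forward as your lead, and make more by growing larger E. coli cultures from the same plasmid, sized from your current yield per litre. Keep the purification, biotinylation and checks you already use, so that the follow-up material matches what gave you the result.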